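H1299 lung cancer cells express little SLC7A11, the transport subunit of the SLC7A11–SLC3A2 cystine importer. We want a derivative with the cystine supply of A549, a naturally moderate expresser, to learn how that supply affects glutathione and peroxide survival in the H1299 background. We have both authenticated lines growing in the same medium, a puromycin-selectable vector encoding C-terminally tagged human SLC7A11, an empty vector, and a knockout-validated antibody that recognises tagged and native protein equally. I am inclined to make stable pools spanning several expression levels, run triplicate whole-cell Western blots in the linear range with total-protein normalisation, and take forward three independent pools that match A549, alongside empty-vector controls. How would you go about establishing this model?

The quantity to be matched is cystine supply, so the question is how closely total SLC7A11 protein predicts it across two cell lines. Blot precision is a minor concern. With about 20% scatter per measurement, triplicates give a standard error near 12% for each line and 16% for their ratio, which is enough to resolve a twofold mismatch. The antibody introduces no bias between tagged and native protein.

Integration effects should also be small. A pool with a hundred or more founders averages over many insertion sites, and three independent pools with empty-vector controls cover both chance differences and puromycin selection.

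The larger uncertainty lies between protein and transport. SLC7A11 needs SLC3A2 to reach the plasma membrane, and it shares that partner with other light chains, including SLC7A5. A whole-cell blot counts unpaired and intracellular molecules along with working ones. If, for illustration, 70% is functional at the surface in A549 but only 25% in H1299, because the partner is limiting or the tag impairs trafficking, identical bands would conceal a nearly threefold difference in capacity. Import also requires exchange with intracellular glutamate, which a shared medium does not equalise. These effects could far exceed the blot error.

Such a mismatch would affect the conclusion, since cysteine commonly limits glutathione synthesis, while reducing excess cystine consumes NADPH that is also needed for peroxide removal. Survival could therefore be misread with either too little or too much uptake.

The best plan is to make the graded pools but choose them by cystine uptake, keeping the blot as a preliminary screen. Measure initial uptake of labelled cystine per unit of cell protein alongside A549 and empty-vector cells, at the medium's cystine concentration, with and without erastin to isolate this transporter's contribution. Take forward three independent pools that match the A549 rate. Protein matching might select the same pools, but the risk that it would not is substantial.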